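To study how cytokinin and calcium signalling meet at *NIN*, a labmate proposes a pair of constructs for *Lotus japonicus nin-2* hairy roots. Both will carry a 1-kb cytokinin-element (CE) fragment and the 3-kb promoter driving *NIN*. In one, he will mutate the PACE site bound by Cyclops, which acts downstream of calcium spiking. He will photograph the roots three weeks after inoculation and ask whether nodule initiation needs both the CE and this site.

A quick reading of bare roots would wrongly make PACE indispensable for starting a nodule. Mutating PACE or its Cyclops site can apparently prevent nodules with the 1-kb CE, though total counts to back the images are lacking. With the 5-kb CE, nodules form even when PACE is mutated.

He should rebuild both constructs with the 472-bp CE core, 2,399 bp of upstream flank and 2,231 bp of downstream flank. If he keeps the short pair, all four belong in one transformation batch. At 21 days after inoculation with fluorescent *Mesorhizobium loti*, he should count total and infected nodules separately and verify the distinction in sections. Root hair infection threads need their own score, since PACE mutation removes all or almost all of them at either length.

Why does the longer fragment keep nodules forming? That has not been worked out. Perhaps the short one has no strength to spare, or perhaps the added flanks carry a specific substitute for PACE. Either way, he should draw his conclusions about initiation from the 5-kb pair.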